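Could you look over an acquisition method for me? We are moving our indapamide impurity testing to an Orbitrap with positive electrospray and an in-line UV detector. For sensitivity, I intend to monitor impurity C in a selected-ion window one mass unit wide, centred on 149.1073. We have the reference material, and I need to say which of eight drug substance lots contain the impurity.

Acquire 147.0917 as well, because your window would discard it for good. On a Q-TOF, impurity C can appear chiefly at that mass with little [M+H]⁺, which is reason enough to cover it on an Orbitrap. Begin with a low-energy full scan of freshly dissolved reference and compare both extracted traces with the UV peak. Let that injection settle which ion you measure, staying with 149.1073 if the lighter one is absent or elutes elsewhere. Even your resolution cannot distinguish 147.0917 from the protonated aminoindole degradant, since their formulas are identical. Call a lot positive only when its peak elutes with the reference.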